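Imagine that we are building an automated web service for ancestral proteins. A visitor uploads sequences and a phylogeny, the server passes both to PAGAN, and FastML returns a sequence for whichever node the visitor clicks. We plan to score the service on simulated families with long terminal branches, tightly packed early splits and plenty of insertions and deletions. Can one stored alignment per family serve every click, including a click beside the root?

That last click is where our design falls short. In simulated families like these, the true guide tree makes PAGAN's near-root ancestors worse, although it improves almost every other node. Clustal Omega behaves the same way, whereas PRANK benefits at every depth and should always receive the tree. The best deep ancestors come from MAFFT L-INS-i and E-INS-i. So let the click choose the alignment. Keep tree-guided PAGAN for other nodes, withhold the tree if someone insists on PAGAN near the root, and send near-root requests to L-INS-i by default, or E-INS-i for multidomain proteins.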